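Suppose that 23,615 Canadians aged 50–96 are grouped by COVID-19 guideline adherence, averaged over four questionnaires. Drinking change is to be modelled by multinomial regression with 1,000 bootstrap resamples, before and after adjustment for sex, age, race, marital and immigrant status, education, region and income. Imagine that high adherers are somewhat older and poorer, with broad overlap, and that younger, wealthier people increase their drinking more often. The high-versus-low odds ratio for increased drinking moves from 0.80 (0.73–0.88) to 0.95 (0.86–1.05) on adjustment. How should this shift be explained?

When an association fades on adjustment, it is worth asking whether the model has simply lost the ability to separate its predictors. Age, income, education and adherence are related, and strong collinearity could make the adherence estimate unstable. That would show up as a much wider interval. Your intervals imply standard errors on the log scale of about 0.048 before adjustment and 0.051 afterwards, an increase of only around 7%. Meanwhile, the log odds ratio moves from −0.22 to −0.05. With 23,615 people, broad overlap and almost unchanged precision, collinearity cannot reasonably explain that movement.

Odds ratios can also change when outcome predictors are added even without confounding. However, that effect usually moves them away from one, whereas yours moves towards it. The direction instead fits the pattern you describe: high adherers are older and poorer, and such people are less likely to increase their drinking anyway, so the crude comparison credits adherence with differences in who adheres.

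I would explain the shift as confounding by sociodemographic characteristics, with age and income the likely main contributors, although joint adjustment does not isolate their shares. You could write that high adherers had 20% lower crude odds of increased drinking relative to the reference outcome, but that this was largely accounted for by the composition of the groups. After adjustment there is little evidence of an independent association, and the interval is compatible with anything from 14% lower to 5% higher odds.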